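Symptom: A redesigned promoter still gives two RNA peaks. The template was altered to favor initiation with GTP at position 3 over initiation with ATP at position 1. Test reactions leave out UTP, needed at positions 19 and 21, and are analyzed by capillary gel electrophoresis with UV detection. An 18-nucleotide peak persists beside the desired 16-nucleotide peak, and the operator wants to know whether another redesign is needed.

The two UTP positions have the same spacing as the starts. RNA from position 3 that slips past 19 and halts at 21 is also 18 nucleotides long, so that peak only sets a ceiling on initiation at position 1.

Before redesigning, repeat the reaction with [γ-32P]GTP, skip phosphatase, and image the products on a denaturing gel. A labeled 18-mer, absent with inactive enzyme, demonstrates read-through. Multiply the labeled 18-mer/16-mer ratio by the molar amount in your 16-nucleotide peak, and subtract this from the molar amount in the longer peak.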